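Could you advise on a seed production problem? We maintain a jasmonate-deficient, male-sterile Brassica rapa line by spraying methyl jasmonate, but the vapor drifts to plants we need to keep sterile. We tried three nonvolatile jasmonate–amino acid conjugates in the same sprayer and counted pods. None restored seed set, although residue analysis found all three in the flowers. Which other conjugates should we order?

Hold the order, because your sprayer may make active conjugates look useless. In Arabidopsis, methyl jasmonate rescues well, yet the hormone JA-Ile essentially fails when sprayed. Flower residues don't show that anything reached the developing anthers.

Evidence is sparse, so check your crop. Treat at least six plants each with 500 µM JA-Ile, 0.1% Tween-20 vehicle or separately housed 440 µM methyl jasmonate, daily for two weeks. If JA-Ile fails, experiment with formulation or placement inside buds. Resume screening, starting with your original three, only by a route where JA-Ile consistently gives pods.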